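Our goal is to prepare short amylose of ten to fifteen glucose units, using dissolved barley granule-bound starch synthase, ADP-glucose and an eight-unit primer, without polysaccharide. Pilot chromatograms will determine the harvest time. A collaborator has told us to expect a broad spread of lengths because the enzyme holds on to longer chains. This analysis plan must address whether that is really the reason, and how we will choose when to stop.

Retention is only a possible explanation. Activity nearly triples at eight units and a long tail forms, but released chains might simply be extended much faster. We will sample within minutes and compare profiles, at matched glucose incorporation, with a release-after-every-addition model built from measured rates, varying the unmeasured ones. After subtracting primer impurities, we will extrapolate the share of products with multiple additions to zero conversion. A clearly positive intercept will support retention, while one near zero will indicate release. We will harvest when the measured ten-to-fifteen-unit fraction peaks, then fractionate by size.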